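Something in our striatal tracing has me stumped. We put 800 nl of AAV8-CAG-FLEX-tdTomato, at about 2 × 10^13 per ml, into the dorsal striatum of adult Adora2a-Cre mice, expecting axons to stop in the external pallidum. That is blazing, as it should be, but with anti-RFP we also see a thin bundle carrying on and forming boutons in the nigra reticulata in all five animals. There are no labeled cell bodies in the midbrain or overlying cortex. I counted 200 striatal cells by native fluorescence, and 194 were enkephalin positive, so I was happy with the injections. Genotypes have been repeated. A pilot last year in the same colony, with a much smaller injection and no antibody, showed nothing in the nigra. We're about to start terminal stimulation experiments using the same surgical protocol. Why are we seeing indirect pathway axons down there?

They are most likely direct pathway axons, labeled by Cre-independent expression. You delivered about 1.6 × 10^10 genomes, and FLEX preparations contain a small fraction of already recombined vector. Anti-RFP reveals weakly expressing cells that your native fluorescence count would miss, which also fits the negative pilot. Less likely is genuine Cre activity in a few direct pathway neurons.

- Inject Cre-negative littermates with the same lot and dose, and stain identically. Nigral boutons there establish vector leak, while their absence points toward Cre-dependent expression.
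- Meanwhile, stain spare striatal sections with anti-RFP and recount, checking dim cells for enkephalin or Drd1 RNA. Stain any leftover pilot nigra too.
- For leak, try 200 to 300 nl at roughly 2 × 10^12 per ml, choosing the lowest dose that labels the pallidum well. If it persists, change the preparation or use a low-leak design with the start codon outside the lox sites.

Hold off on using this protocol for stimulation, because direct pathway axons traverse the external pallidum and give off collaterals there. Titrate the actual opsin virus, then confirm that the nigra is clean with antibody and, ideally, lacks monosynaptic light-evoked currents in slices.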